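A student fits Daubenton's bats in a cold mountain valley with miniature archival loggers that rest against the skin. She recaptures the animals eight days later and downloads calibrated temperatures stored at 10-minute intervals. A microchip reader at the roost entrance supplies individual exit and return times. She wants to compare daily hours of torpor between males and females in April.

**Question 1. Can she take normal temperature from each bat's last reading before it exits?**

She cannot assume so. In cool conditions, some bats leave without ever registering warm skin, whichever device records it. The most frequent reading is also unsafe, since days of continuous cold put the mode within torpor. If either reference were 23°C, subtracting 3°C would make a bat resting at 21°C count as normal. The sex that stays colder could lose the most torpor from its total.

**Question 2. How should she calculate daily torpor?**

She should combine each bat's valid readings from all eight days, find their 80th percentile and subtract 3°C. This draws on warm spells whenever they happened. A percentile of 34°C, for example, gives a cutoff of 31°C. At least two successive readings under the cutoff make a bout.

Each day extends from the final return to the next exit, or from midnight to midnight if the bat stays in. She should discard days lacking over 60 minutes of data, then total the bout minutes and note the minimum temperature for each remaining day.

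**Question 3. How will she know whether to trust the totals?**

Above all, she must draw the percentile and cutoff on every trace and compare cutoffs between sexes. The percentile represents a warm animal only when more than roughly a fifth of readings are warm. Cutoffs in the twenties, or long cold spells labelled normal, signal failure.

She should retain such bats with their durations marked as lower bounds, rerun with a higher percentile, with different margins and without those animals, and see whether daily minima show the same sex difference. These precautions are untested, and the rule itself is physiologically unvalidated. No percentile fixes an entirely cold record. Skin can be up to 6°C from core temperature, so firmer thresholds need simultaneous core or metabolic measurements.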